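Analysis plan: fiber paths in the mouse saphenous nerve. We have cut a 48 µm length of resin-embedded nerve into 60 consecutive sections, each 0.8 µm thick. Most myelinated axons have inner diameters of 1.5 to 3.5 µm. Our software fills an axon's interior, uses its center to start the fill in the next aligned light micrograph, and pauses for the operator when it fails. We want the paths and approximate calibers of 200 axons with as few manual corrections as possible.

We will photograph and trace all 60 sections, although fewer would describe the paths adequately. In axons below about 4 µm, slight wandering or misalignment puts the transferred seed outside the interior. Widening the spacing raises failures per step faster than it removes steps, so we would expect roughly a third more corrections using alternate sections and nearly half again as many using every third. A tilt calculation assumes straight tubes and misses this penalty. Because these estimates rest on limited evidence, we will reconsider only if a short pilot shows fewer total stops over the same length.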